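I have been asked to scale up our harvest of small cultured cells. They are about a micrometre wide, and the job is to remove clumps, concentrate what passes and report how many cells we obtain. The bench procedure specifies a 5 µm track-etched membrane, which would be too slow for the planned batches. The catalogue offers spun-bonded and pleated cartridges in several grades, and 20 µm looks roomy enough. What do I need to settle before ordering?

The main thing is to start with 35 µm pleated polypropylene. Roomy as 20 µm sounds, cartridges of that grade lose between a third and a half of cultured Synechococcus, which is the size of my cells. Paying for pleats at the same rating would leave me with the same problem. The 35 µm version yields around nine cells in ten, on a par with the much finer membrane, so I cannot predict the harvest by comparing the label with cell diameter.

I also can't take that nine in ten as a promise for our organism and our supplier. I'll count a well-mixed suspension on the flow cytometer, divide it, and send it through the entire rig at production flow and batch size, using the cartridge for one portion and the membrane for the other. Recovery is final concentration times final volume, divided by starting concentration times starting volume. I'll do three runs each.

If the cartridge is clearly worse, a coarser grade is worth trying, then another make, with fresh counts each time. Today I'll order just enough 35 µm units for those runs.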